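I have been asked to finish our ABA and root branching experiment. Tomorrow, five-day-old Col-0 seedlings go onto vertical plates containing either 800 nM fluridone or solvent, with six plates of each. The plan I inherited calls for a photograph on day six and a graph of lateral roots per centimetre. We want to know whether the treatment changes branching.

Treated roots will be shorter, which inflates density. Could I use totals? No, because fluridone adds real laterals to existing root, apparently through a brief auxin rise, while suppressing them on later growth. The two can cancel. Counting only new growth would lose the gain entirely.

So I'll mark every tip tomorrow and photograph daily, since the timing may differ on our plates. At three to four days, I'll record counts and lengths on each side of the mark against matching solvent zones. Extra laterals above it cannot come from a smaller denominator.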